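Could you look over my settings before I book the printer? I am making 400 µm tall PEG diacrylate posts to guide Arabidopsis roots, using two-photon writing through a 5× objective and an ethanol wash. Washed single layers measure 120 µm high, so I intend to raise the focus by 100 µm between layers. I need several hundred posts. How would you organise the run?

Hold off on that 100 µm step. Single-layer height can overstate usable spacing roughly fivefold, so your posts could overlap on paper yet leave the ethanol stunted or bent, or vanish. First print 400 µm blocks at steps from 10 to 100 µm, wash them as usual, and image them sideways. Adopt the widest step that reliably gives intact blocks near full height, since the limit depends on your resin and optics. Don't expect more power or slower writing to rescue wider steps. Shorten the run by scanning faster, confirming that the posts still survive.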